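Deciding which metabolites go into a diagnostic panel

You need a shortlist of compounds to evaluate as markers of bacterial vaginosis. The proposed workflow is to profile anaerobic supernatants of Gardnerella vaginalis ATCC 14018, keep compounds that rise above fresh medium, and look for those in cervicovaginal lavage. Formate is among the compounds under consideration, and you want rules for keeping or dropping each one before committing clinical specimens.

**Where the workflow fails.** The first filter discards anything that this one strain does not release. ATCC 14018 secretes no detectable formate, although UPII 315-A and isolates from several other Gardnerella species produce it. Formate would therefore be dropped before its value as a marker had been examined.

**What to do.**

1. Add UPII 315-A to the discovery cultures. This is the most important change. Include any clinical isolates that you intend to rely on.
2. Grow every strain in triplicate in the discovery medium under anaerobic conditions, at 37°C for 48 h. Incubate uninoculated medium with them. NYCIII is a usable option.
3. Record OD600, remove the cells, and measure formate, for example enzymatically. Subtract the medium value from each culture value.
4. Check that UPII 315-A grew well and secreted formate, and that each test strain also grew well. Repeat any comparison that fails these conditions.
5. Keep any secreting isolate for the formate work. Where an isolate is negative, try UPII 315-A in its place before adjusting the medium. Supplying pyruvate will not turn ATCC 14018 into a producer.
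6. Measure the other candidate compounds across your stocks, and record which strains release each. Whether the type strain is also unrepresentative for other fermentation products is still unsettled.
7. Assess detection in specimens separately. Lavage formate usually lies below the enzymatic assay's detection limit, so a negative lavage result does not show that none is made in the vagina. A more sensitive method may be worth trying, with its detection limit and recovery checked in spiked lavage.

**Decision.** Build the shortlist from the expanded strain set and retain formate as a confirmed culture product. Commit clinical specimens to it once you have an assay that can measure it in lavage.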